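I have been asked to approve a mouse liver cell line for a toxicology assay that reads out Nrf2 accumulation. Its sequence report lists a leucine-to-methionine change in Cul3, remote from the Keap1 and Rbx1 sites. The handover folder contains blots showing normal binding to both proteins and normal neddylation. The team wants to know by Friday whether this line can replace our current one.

The assay needs Nrf2 to be degraded at rest, and nothing in this folder shows that. A cullin with a mild substitution can assemble properly while its adaptor apparently grips substrate poorly. If that happened here, Nrf2 could already be stable, and active chemicals would look inert. The evidence for such variants is sparse and concerns a different adaptor, so I need my own measurements.

I will start by silencing Cul3 and Keap1 individually in this line and a few wild-type lines, confirming knockdown and blotting for Nrf2. A rise means the ligase was working. No rise, when the controls respond, suggests it was already idle.

Next I will compare vector, normal Cul3 and the variant at matched expression. After a short MG132 treatment, so that unequal Nrf2 pools cannot conceal weak binding, I will immunoprecipitate Keap1 and calculate Nrf2 recovered divided by Keap1 recovered. Untreated wells will show whether each cullin lowers Nrf2.

I will approve the line if capture, Nrf2 lowering and the knockdown response all resemble wild type.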